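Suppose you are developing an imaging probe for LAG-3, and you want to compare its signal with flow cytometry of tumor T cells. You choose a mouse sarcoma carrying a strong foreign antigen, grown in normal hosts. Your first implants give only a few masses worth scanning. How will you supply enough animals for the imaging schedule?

Early CD8 killing can defeat even a bigger graft, so inject 200 µg of depleting anti-CD8 intraperitoneally, just once, at implantation. Every mouse may then grow a tumor. Roughly three weeks later, expect the host's CD8 cells back, crowding the tumor and displaying exhaustion markers. Support comes from one pancreatic model, so try your sarcoma alongside isotype controls first. Should you later image immunotherapy responses, add undepleted treated animals and a CD103 stain. Interrupting that first response can forfeit cures from radiation plus anti-CTLA4, though beginning both three weeks after depletion remains untested.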